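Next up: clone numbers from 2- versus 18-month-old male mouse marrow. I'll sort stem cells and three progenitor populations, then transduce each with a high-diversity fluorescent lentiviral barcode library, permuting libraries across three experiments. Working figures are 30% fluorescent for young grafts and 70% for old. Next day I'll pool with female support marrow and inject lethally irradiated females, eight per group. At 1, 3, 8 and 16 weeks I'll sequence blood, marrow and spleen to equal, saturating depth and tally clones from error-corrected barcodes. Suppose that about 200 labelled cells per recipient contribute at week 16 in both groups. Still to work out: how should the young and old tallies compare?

Let's follow one stem cell through the night. It sits among virus particles, each carrying a different barcode, and taking up one does not stop it taking another. Whether it integrates one or three, we score it as fluorescent. It then engrafts and passes every barcode to its daughters, and we count each as a separate clone.

We can size that with a Poisson estimate. At 30% fluorescent, the mean is −ln(0.7), or 0.36 integrations per cell, which is about 1.2 per labelled cell. At 70%, it is −ln(0.3), or 1.2 per cell, which is about 1.7 per labelled cell. Roughly 17% of labelled young cells carry multiple barcodes, against 48% of old ones, and uneven susceptibility would tend to raise both. Error correction will keep these barcodes because they are real, distinct sequences. Saturating depth finds them all, and permuting libraries does nothing to a bias that follows age.

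Our cell also endures sorting, overnight culture and homing in an irradiated host, and an old cell may tolerate those less well. That could change how many cells engraft, but we have already supposed 200 contributors in each group, so it cannot offset the counting error here.

So at week 16 we should expect roughly 240 barcodes per young graft and 340 per old graft, an apparent excess of about 45% in the old group with no true difference in clone number. We should titrate the virus to give matched, low marking in each population at both ages, say 10–15%, where inflation is only about 5–8%. If we keep the present conditions, we need to merge barcodes whose abundances track together across tissues and times, and check barcodes per cell in single-cell-derived colonies. Dividing by 1.2 and 1.7 gives us a first correction, provided those fluorescence figures apply to the cells that actually engraft.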